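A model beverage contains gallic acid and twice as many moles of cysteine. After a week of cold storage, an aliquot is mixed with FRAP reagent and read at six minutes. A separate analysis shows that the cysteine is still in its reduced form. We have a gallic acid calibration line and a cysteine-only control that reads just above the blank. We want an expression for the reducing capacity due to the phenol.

Subtracting the control assumes that signals add, but here they interact. Write mixture = P + T + E, for phenol, thiol and excess. Subtraction leaves P + E. Although T is tiny, twofold cysteine roughly doubles gallic acid's signal, and can nearly quintuple caffeic acid's. Allowing one or two extra electrons per thiol tends to underestimate E, so remove this assay bias chemically. Before the reagent, add 2.5 moles of mercury(II) acetate per mole of thiol, eliminating T and E and leaving P. Mercury is highly toxic and requires hazardous-waste disposal. For P + T, use CUPRAC.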